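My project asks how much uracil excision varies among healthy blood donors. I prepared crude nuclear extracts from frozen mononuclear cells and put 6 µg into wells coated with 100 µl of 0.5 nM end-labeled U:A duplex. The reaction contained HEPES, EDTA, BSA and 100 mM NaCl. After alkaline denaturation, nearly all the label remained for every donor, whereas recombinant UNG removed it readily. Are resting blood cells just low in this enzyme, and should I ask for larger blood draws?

Best answer: A nuclear extract contains a great deal of DNA-binding protein, while each of your wells holds at most 50 fmol of substrate. Those proteins can apparently bury it, making active samples seem empty. Recombinant UNG comes without them and so works normally. Suppression tends to set in somewhere around 0.5 µg per well, so loading more is unlikely to help.

Rerun your existing extracts with 1 µg/ml herring sperm DNA as a decoy throughout the plate, including the UNG curve. Try 1.25, 2.5, 5 and 10 µg of protein. Fit that curve as y = A·exp(−Bx) + C and, for signals y clear of the plateau, read off activity as x = −ln[(y − C)/A]/B. Activity should now rise in proportion to protein, and donors can be compared within that range. Use lesion-free duplex and uracil glycosylase inhibitor to confirm specificity.

The mechanism is not directly proven, but you can probe it by adding excess UNG after the extract and before denaturation. Poorer cleavage than with UNG alone points to blocked substrate. If activity is proportional yet still faint, try the faster U:G substrate.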